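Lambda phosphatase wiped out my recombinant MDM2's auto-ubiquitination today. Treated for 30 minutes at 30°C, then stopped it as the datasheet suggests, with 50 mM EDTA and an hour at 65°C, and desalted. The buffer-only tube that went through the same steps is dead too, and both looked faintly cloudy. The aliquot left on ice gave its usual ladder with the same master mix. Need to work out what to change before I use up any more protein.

The stop step almost certainly killed it. My buffer-only tube died too, while the iced aliquot shows that the stock and master mix are fine. MDM2's RING needs two zinc ions to fold, and an hour at 65°C in 50 mM EDTA would strip them and aggregate the protein, hence the cloudiness. Those tubes aren't worth rescuing, and they tell me nothing about phosphorylation.

Next time I'll drop both the heat and the EDTA. I'll keep the 30 minutes at 30°C with 1 mM MnCl2, then chill, add activated sodium orthovanadate to 10 mM, and desalt into assay buffer. Desalting won't remove the phosphatase and inhibition is reversible, so I'll keep about 1 mM vanadate in the assay, controls included.

Before committing more protein, I'll run a pilot with one reaction's worth per tube: MDM2 kept on ice, iced MDM2 with vanadate, a mock incubation, active phosphatase, and phosphatase premixed with vanadate. I'll spin them and compare soluble MDM2 on a gel, so that losses don't pass for inhibition. A Phos-tag gel will show whether any phosphate came off. If this batch came from E. coli, there may be none to remove, so that is worth checking first.

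If the mock still dies, the incubation, manganese or desalting column is responsible, and I'll try room temperature and dilute into the assay instead of desalting. If vanadate interferes, I'll remove the phosphatase physically, by treating tagged MDM2 on beads and washing, or by gel filtration.

I'll only conclude that phosphorylation matters if active phosphatase lowers the activity while the mock and inhibited phosphatase tubes keep their ladders.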